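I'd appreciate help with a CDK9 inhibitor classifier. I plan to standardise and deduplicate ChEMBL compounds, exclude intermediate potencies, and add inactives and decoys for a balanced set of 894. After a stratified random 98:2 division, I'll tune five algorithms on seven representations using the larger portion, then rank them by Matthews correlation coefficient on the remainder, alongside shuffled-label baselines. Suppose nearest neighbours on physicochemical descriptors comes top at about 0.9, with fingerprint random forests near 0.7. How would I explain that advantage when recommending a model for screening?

I wouldn't claim an advantage or recommend a model from that result. Your held-out set is too small to distinguish 0.9 from 0.7, and the order could easily reverse with another split.

Two per cent of 894 is about 18 compounds, nine per class. With those numbers, one mistake gives a Matthews coefficient of about 0.89, and three mistakes give about 0.67 to 0.71. The entire gap is therefore two molecules. A model that is truly 85% accurate would get at least 17 of 18 right roughly one time in five.

You are also choosing the best of 35 combinations on those same compounds. Their errors are correlated, but there are still plenty of opportunities for one to be lucky, so the winning score will tend to be optimistic. Shuffled labels help to show that the models have learned something, but they don't establish that one real model beats another. Stratification only fixes the class balance.

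I would replace the single split with repeated, nested five-fold cross-validation, tuning in the inner folds and comparing all models on identical outer folds. Each outer fold then holds about 180 compounds, and every compound contributes to the evaluation. Group the folds by scaffold or chemical series, because ChEMBL contains many close analogues and screening usually calls for recognising new chemistry. Report the paired differences between models and their spread, along with early enrichment, since actives will be rare in a screening library.

If nearest neighbours still leads, check that the lead holds against measured inactives alone, as simple descriptors can separate actives from poorly matched decoys by size or lipophilicity. You would then have an advantage worth explaining. For now, both models remain candidates, and all you could report is that one classified about two more compounds correctly.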